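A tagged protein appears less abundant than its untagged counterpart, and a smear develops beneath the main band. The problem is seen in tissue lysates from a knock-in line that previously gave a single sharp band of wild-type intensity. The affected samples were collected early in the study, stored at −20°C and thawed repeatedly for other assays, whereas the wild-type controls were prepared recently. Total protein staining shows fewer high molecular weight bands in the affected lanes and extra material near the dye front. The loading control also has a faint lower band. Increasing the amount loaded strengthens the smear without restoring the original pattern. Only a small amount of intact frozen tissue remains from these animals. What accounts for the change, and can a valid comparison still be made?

The old lysates have almost certainly degraded during storage at −20°C and repeated thawing. Loss of large proteins, material at the dye front and a clipped loading control all indicate general proteolysis. These lysates cannot give a valid comparison, because genotype is confounded with handling and normalization cannot correct uneven degradation.

The remaining tissue can still give one, provided it has stayed frozen, ideally at −80°C.

- Choose wild-type tissue matched for age, region and storage history, and extract both genotypes together. Practice on spare tissue first.
- Chip off 10 to 20 mg on dry ice and homogenize immediately in 10 to 20 volumes of cold RIPA with fresh protease inhibitors and EDTA. Hot 2% SDS buffer is better for protease-rich tissue if your protein tolerates heat.
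- Clear the lysates, measure protein by BCA and freeze single-use aliquots at −80°C.
- Run about 20 µg per lane, within the linear range, with at least three animals per genotype if possible. Probe with an antibody against the native protein and normalize to total protein.

Include one old lysate on the gel. A sharp band restored in the new extracts confirms storage damage. If the total protein pattern is still degraded, the tissue is compromised and you need new animals. Suspect the tag only if the smear persists specifically in otherwise intact knock-in extracts.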